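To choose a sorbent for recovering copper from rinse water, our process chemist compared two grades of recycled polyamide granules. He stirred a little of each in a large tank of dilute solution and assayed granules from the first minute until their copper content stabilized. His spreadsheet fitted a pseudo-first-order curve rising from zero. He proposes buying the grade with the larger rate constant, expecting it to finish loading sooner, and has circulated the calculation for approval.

This calculation could select the wrong grade. Polymer granules often take up solute in an initial rush, before their internal diffusion layers settle. A single exponential starting at zero blends that rush with the slower finish. Its constant can be several times too high despite a small fitting error, and a grade with a large rush may appear faster even though it finishes later.

He can repair this in the same spreadsheet. He should exclude the (0,0) entry and fit copper content to q = qe − (qe − q0)exp(−kt), solving for the final load qe, the early contribution q0 and the late rate constant k. Leaving the origin among the data would undo much of the repair.

He should then inspect the early residuals from both versions. His original numbers stand if q0 is negligible and k hardly moves. The correction has limited independent support and can still differ about twofold from a model that describes the rush explicitly, so a narrow lead should not decide the purchase.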